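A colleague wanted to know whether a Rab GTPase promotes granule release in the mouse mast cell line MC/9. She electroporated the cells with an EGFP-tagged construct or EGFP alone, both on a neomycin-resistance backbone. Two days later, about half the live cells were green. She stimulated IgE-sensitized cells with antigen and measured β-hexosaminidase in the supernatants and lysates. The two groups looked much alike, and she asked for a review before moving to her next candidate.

It is too early to drop this candidate. Untransfected cells secrete into the same supernatant, so roughly half of any effect is lost. Try enriching the transfectants with one day of G418. Although stable lines take a week or more, a day can bring electroporated RBL-2H3 cells from about half positive to nearly 90%. The evidence is limited to that line and one laboratory, so MC/9 needs a pilot.

Let the cells recover without drug for 24 hours after electroporation, then add 0.6 mg/ml G418 until hour 48. Use flow cytometry to compare the green fraction of live cells with and without selection. If it barely rises, titrate the dose over the same window.

If enrichment works, repeat the experiment with at least twice as many cells, selecting both groups identically. Remove dead cells, sensitize equal numbers of viable survivors, and calculate release as supernatant activity divided by supernatant plus lysate activity. Check that selected controls still respond to antigen and that spontaneous release stays low. Accept a negative result only if a known enhancer works alongside it.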